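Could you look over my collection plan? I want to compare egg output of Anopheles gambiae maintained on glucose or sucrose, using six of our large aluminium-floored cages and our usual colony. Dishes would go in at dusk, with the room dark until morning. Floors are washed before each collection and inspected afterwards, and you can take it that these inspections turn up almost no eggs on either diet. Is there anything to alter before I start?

Your collection plan is fine. The concern with large cages floored in reflective aluminium is that Anopheles gambiae given an unlit dish often lay on the floor, so that the dish understates their output. Where that is happening, a dim lamp trained on the dish overnight is worth trying, without counting on any particular gain. But the deciding check is a morning search of a previously cleaned floor, which is already your routine, and it shows next to nothing on either diet. A lamp would have no loss to recover.

Assign three cages to each sugar at random, and match the number and age of females, access to males and blood feeding. Put identical dishes in the same position in each cage, at the same interval after the meal. Count the eggs next morning and divide by the females alive that night, treating each cage as one replicate. Let the washing and inspections continue as normal.

Go ahead in darkness, and compare the two sugars on the dish counts.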